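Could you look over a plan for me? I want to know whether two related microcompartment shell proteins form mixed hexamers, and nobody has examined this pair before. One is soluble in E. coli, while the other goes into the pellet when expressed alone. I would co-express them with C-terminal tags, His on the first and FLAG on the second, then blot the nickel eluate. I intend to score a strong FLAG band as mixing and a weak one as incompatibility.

Your insoluble partner is what catches my eye, because such a protein can reduce recovery of the bait itself. Synechocystis CcmK3, also insoluble alone, abolishes recovery of C-terminally His-tagged CcmK1 and reduces that of CcmK2 and CcmK4 tagged the same way. Yet it does mix with CcmK4, and the signal is intense with His at the N-terminus of CcmK4 and FLAG at the C-terminus of CcmK3. Your scoring rule could therefore reject a real pair.

Keep the soluble protein as bait and start with your present tags, which suit some pairs well. Add a culture co-expressing His-tagged and FLAG-tagged bait as your positive control. Run lysate, soluble fraction and eluate from both on a stained gel and an anti-FLAG blot.

With scarce or fragmented bait, leave the blot unscored and first try moving His to the N-terminus. With good bait but little partner, try moving FLAG before calling the mixing poor. Adopt whichever construct gives intact bait and a clear partner band that is missing when you pool separately expressing cells before lysis.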